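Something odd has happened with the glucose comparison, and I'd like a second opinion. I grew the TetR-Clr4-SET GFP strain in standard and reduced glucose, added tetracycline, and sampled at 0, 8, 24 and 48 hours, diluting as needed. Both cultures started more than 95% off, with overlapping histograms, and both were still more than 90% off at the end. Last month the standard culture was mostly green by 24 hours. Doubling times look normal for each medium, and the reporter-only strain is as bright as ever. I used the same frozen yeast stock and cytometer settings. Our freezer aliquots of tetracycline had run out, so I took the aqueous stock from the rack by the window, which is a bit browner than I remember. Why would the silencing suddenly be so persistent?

The tetracycline has most likely gone off. It degrades in water and light, and browning is a typical sign. Without active drug, TetR-Clr4-SET stays bound and keeps establishing silencing, which explains why even your standard culture stayed off. This run therefore can't tell you about glucose and memory.

Make a fresh stock from tetracycline hydrochloride powder at 10 mg/ml in 70% ethanol, and store it in foil-wrapped aliquots at −20°C. Split a silenced standard-glucose culture into fresh drug, the window stock and vehicle alone, using last month's working concentration, and read them at 24 hours. If only the fresh drug turns the cells green, you have your answer. Check the old tube's labelled concentration too, and make sure your dilution medium contained drug, since either could have left you underdosed.

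If fresh drug also fails, try anhydrotetracycline and restreak from the freezer, testing several colonies. An individual colony can carry a change, such as loss of epe1 function or a TetR mutation, that makes silencing persist.

When you repeat the comparison, keep the cultures shaded, include drug at every dilution and carry a no-drug control in each medium. Record cell counts as well, so that you can compare loss of silencing per generation, because slower growth in reduced glucose could otherwise look like better memory.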